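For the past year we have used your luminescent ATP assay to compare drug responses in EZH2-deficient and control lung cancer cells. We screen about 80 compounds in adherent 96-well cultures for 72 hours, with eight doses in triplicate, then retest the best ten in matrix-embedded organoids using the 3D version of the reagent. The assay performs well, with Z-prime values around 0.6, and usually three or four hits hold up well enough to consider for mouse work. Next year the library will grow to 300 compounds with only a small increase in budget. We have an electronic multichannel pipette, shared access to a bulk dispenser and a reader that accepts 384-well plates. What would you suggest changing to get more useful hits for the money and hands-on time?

I'd move the primary screen to 384-well plates, trim its replication and spend the savings on organoids, including some compounds that fail in adherent culture. Your current design would need 14,400 wells for 300 compounds in two lines. Six doses in duplicate needs 7,200, or about 26 plates with controls and unused outer wells. At 25 µL of reagent per well, that uses roughly half the reagent of your present screen, assuming you add the standard 100 µL.

Seed with the bulk dispenser, aiming for a final culture volume of 40 to 50 µL. Test 250 to 1,000 cells per well for each line so that controls are still growing at 72 hours, and check that the reduced reagent volume gives a linear signal against the standard equal volume. Prepare fourfold or fivefold dilutions in single-use plates, transfer them with the multichannel and keep DMSO constant, ideally at 0.1%. Pilot about 20 previous compounds, including your hits, and proceed if Z-prime stays above 0.5 and the hits reproduce.

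For better hits, read an extra plate at dosing and calculate growth rate corrected (GR) responses, since different doubling times can masquerade as selective sensitivity. Run the duplicates on separate days and rank by the difference between genotypes across the whole curve, which is steadier than IC50. Epigenetic compounds often need a separate run of seven days or more.

EZH2 loss can switch on different genes in monolayers than in lung organoids or tumors, so an adherent screen may miss real sensitivities, such as to BET inhibitors. How much this affects your cells is uncertain, so run the pilot in 384-well organoids too, with matched exposure times, including a BET inhibitor and previously negative epigenetic compounds. If new selective hits appear, screen those classes directly in 3D.

Confirm the top 30 with full curves in an independent cell pair or a rescued line, in the format where they scored, then take 15 to 20 into organoids. Before mouse work, check the finalists by imaging or a cell death assay, because metabolic drugs can lower ATP without killing, and favor those active at exposures achievable in mice.

If dispenser access proves unreliable, stay in 96-well plates and screen three widely spaced doses in duplicate. That takes 3,600 wells, about your current workload, though you may miss compounds with narrow selective windows.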